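What does it mean when someone calls a slightly altered photograph "new"? Memory researchers often score that as detecting the alteration. But people say the same when the original never comes to mind, so pictures that are harder to retrieve can appear better discriminated. Offering a separate "similar" answer helps distinguish the routes.

And what does it mean when a heat-set lentil gel crushes easily? Its protein network might be weak. If calcium thickened the mixture beforehand, though, trapped air is probably contributing, and you need to inspect a slice. In both fields, one observation has two possible origins, and only an additional observation separates them.

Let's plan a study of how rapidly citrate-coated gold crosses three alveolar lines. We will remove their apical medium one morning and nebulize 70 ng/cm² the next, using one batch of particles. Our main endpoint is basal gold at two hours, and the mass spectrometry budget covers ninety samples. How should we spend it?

You may want to put everything into replicates. But our endpoint also has two origins, and repetition only makes an ambiguous number more precise. Little gold underneath could mean slow cells. It could also mean that particles haven't reached them, much as the original picture never reached awareness. Our counterpart to trapped air is the liquid that accumulates on the cells overnight, which can be several times deeper in one line than another. It may delay crossing, and we would then rank the wettest line as an inherently poor transporter.

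So first measure that layer at exposure time, using about ten extra inserts per line. Ten times the collected microlitres, divided by the area in square centimetres, gives micrometres. Report an upper bound below about ten. Then buy the additional observation: surface rinses, cells and basal medium, separately, at two and 24 hours. Four inserts per line per time uses 72 samples, leaving 18 for blanks and deposition wells. If a deep layer goes with early surface retention and later catching up, withhold judgement on the cells until you've varied the depth.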